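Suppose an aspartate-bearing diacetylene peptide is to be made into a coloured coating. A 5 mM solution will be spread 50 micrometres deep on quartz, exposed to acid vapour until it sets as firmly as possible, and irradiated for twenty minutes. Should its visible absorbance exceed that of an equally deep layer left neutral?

Poor light penetration is the obvious concern, but it is unlikely in so thin and dilute a layer. More significant is that one preparatory step is taken to its limit, since useful output often crests earlier. Bacterial extracts for protein synthesis, for instance, lose activity when the cells are sonicated too hard, possibly because interfering debris is released. Here acid supplies the force, and the firm coating may prove the paler one, making a usable peptide seem poor.

Neutralizing charge to promote gelation can lower diacetylene polymerization, apparently because reaction depends on precise packing. A related glutamate-bearing amphiphile performs best while still fluid, at pH 7. For the aspartate peptide this is a suspicion, to be settled by measurement. Start at pH 7 without added salt, irradiate matched layers at pH 5 and 9 too, and select by absorbance integrated over 400–700 nm.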